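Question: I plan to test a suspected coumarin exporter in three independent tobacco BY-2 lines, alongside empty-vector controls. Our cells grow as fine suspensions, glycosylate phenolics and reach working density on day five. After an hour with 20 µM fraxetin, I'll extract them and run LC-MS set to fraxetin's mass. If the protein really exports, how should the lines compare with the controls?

Best answer: Many people would worry about insertion-site effects, but your three independent lines cover that.

I'd look at the use of a very selective detector on something the cells can modify. Once a molecule loses the feature by which it is recognised, it gets scored as gone. Sugar analysts meet this in zebrafish eggs, where an extra galactose on a chain defeats an enzyme used to detect terminal galactose, so capped chains seem to have none.

In your case each added hexose shifts the mass by 162.053 Da, out of your window. Expect controls to convert over half the dose within the hour and keep nearly all the products. You would be comparing only the small unconverted remainder, and that needn't fall. An exporter can actually raise it while cutting the glycosides severalfold, so all three lines could look like importers. Why it rises, and how often, isn't known.

Only parent plus conjugates, in cells and medium, gives a dependable prediction. Compare fed and unfed controls to locate the derivatives, then quantify them alongside fraxetin in both fractions, with fraxin as the glycoside standard. Convert to moles per flask and check how much of the dose you recover. With an exporter, expect a smaller share in the cells and more in the medium.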